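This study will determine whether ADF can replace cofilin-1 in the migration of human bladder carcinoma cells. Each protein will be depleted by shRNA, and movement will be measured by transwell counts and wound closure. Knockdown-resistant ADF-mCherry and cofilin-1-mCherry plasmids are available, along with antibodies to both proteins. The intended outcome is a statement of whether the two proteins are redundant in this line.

The customary analysis accepts a fusion once it rescues its own knockdown, then treats failed cross-rescue as non-redundancy. However, a fusion can pass that check completely and still lack the native protein's ability to replace its paralog.

Our primary comparison will therefore use untagged, shRNA-resistant proteins, with free mCherry marking expressing cells. Each knockdown will receive empty vector, ADF or cofilin-1, with fusions as secondary arms. Every arm will be compared with unrescued knockdown and control shRNA cells, and immunoblots will check for differences in dose.

We will conclude that ADF substitutes, at the measured expression level, if either form restores migration. We will infer a cofilin-specific function only if untagged ADF fails despite adequate expression and self-rescue, while cofilin-1 succeeds. If the fusion fails and untagged data are unavailable, the question will be reported as unresolved. These rules will be applied independently to each assay and to the reciprocal rescue.

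Because evidence for such discrepancies is narrow and the two forms often agree, we will report both side by side.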